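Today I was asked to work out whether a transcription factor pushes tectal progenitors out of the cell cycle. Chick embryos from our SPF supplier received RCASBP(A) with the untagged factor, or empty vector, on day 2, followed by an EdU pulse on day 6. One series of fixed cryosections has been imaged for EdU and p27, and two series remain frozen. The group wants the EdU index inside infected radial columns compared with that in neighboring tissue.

The comparison depends on sorting cells correctly into infected and uninfected, and p27 cannot do that reliably. Endogenous proviruses commonly produce Gag in SPF embryos, sometimes in narrow columns just like those I am meant to score. Including them would dilute a real effect, or create a false one if they lie where proliferation is already low. Clean flockmates would not reassure me, because expression varies from egg to egg. Neither would a clean opposite tectum, a matching p19 stain, or genomic PCR for p27, which is positive in nearly every embryo.

I will redefine the columns by envelope, since the vector is subgroup A and the endogenous loci are E.

1. I will stain about every fifth section of uninjected heads for Gag to find control tissue. At one-third prevalence, eight embryos leave a (2/3)^8 chance, about 4%, of finding none.
2. I will titrate chicken anti-A serum from 1:5000 on known infected and uninjected paraformaldehyde-fixed sections, overnight at 4°C, with fluorescent anti-chicken IgY for detection. Support for the serum is only one laboratory's unpublished experience, so I need to see that uninjected Gag-positive areas stay dark.
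3. I will run secondary alone to reveal binding to the embryo's own IgY.
4. If the serum fails or cannot be obtained, I will use in situ hybridization for the A-specific regions of gp85.
5. On a frozen series, I will label envelope and EdU together and outline the columns with the EdU channel hidden. Cells with only Gag will not count as infected.
6. On adjacent sections, I will confirm expression of the factor, which envelope does not prove.
7. For each embryo, I will calculate EdU-positive nuclei over total nuclei inside the columns and in matched envelope-negative neighbors, then compare that difference between the factor and empty-vector groups.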